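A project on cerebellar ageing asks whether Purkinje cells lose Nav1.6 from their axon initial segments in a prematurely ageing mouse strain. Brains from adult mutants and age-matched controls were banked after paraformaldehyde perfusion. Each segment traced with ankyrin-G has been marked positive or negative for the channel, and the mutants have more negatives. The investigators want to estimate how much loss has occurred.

The natural first move is to compare the two percentages and call the difference loss. But a segment scores positive only if it contains channel and the stain reveals it. Ignoring false positives, the observed fraction is p × d, where p is the true fraction and d is the probability of detection.

The mutant-to-control ratio therefore reflects p alone only when d is equal. Paraformaldehyde, probably by masking epitopes, and weak antibodies can lower d unequally despite identical handling. Blinding and larger samples cannot fix that. The entire gap may close with better staining, so it does not yet show even reduced levels.

It follows that you must push d towards one. In healthy mice p is nearly one, which provides a calibration. You also need an unambiguous denominator. Ankyrin-G fills the granule layer, while Kv1.2 picks out the pinceau enclosing each Purkinje segment.

1. Perfuse new animals with PBS and then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Leave the brains in this fixative overnight.
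2. Cryoprotect in 10% and then 30% sucrose, overnight each. Freeze in OCT and section at 20 µm.
3. Rehydrate and block for at least two hours in 0.1 M phosphate buffer with 10% goat serum and 0.3% Triton X-100.
4. Apply Kv1.2 and Nav1.6 antibodies in that buffer overnight at room temperature, having piloted the latter to label nearly all control segments.
5. Wash three times for ten minutes, apply secondaries for two hours, repeat the washes and mount.
6. Verify pinceaux in both groups, then compute 100 × Nav1.6-positive segments / Kv1.2-identified segments for every animal.

The effect of glyoxal itself on d is not established. You can measure it by changing only the fixative. Finally, p describes presence, so equal values leave channel amount open, and function requires recordings.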